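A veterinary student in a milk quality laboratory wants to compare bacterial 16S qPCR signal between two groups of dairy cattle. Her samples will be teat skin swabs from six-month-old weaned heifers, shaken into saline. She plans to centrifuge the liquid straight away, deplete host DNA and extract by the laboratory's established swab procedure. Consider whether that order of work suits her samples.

**1. When does spinning first cost signal?**

It does so in host-depleted raw cow's milk, where casein sediments with the bacteria. Briefly treating that pellet with a little EDTA gives a Ct nearly two cycles higher than adding a larger dose before centrifugation.

**2. Does that apply here?**

No. These are skin swabs from animals too young to give milk, so there are no casein micelles for EDTA to disperse.

**3. What should she do?**

She should spin the saline directly and follow the established swab procedure as planned.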